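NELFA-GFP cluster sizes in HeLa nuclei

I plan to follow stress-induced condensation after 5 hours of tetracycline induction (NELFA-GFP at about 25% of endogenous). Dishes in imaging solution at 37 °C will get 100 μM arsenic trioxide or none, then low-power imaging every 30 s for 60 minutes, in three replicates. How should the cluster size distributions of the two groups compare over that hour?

NELFA is a subunit of the NELF complex, which stabilises paused RNA polymerase II. Its disordered region supports weak interactions between complexes, and stress promotes their condensation through changes in NELF phosphorylation and SUMOylation. Small clusters can form and dissolve without stress, but conditions favouring condensation allow some to pass a critical size and keep growing. Arsenic trioxide at 100 µM is a strong stress that should act within your hour.

One might wonder whether NELFA-GFP at a quarter of the endogenous level is too little to condense. However, the tagged protein joins the existing NELF pool, so it does not have to reach a threshold concentration alone. It raises total NELFA only to roughly 1.25 times normal, equally in both groups, which makes it a good tracer with little risk of driving condensation by itself.

The two distributions should therefore start alike and then separate. Both should initially be dominated by small, dim, short-lived clusters, with frequency falling steeply as size increases. In untreated cells, that distribution should remain roughly steady for the hour, with large clusters staying rare. In arsenic-treated cells, it should broaden and develop a tail towards larger sizes, probably over tens of minutes, as a minority of clusters grow or merge into bright, persistent condensates. Small clusters should remain numerous, so the upper percentiles and the fraction of nuclear fluorescence in large clusters should change more than the median. The onset will vary between cells.

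Compare the groups at matched times using identical detection settings. Use background-subtracted integrated intensity as well as area, because clusters below roughly 250 nm all have a similar apparent width. Summarise each nucleus and treat the three experiments as your replicates. By 60 minutes, the arsenic group should have clearly more large clusters than the controls.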